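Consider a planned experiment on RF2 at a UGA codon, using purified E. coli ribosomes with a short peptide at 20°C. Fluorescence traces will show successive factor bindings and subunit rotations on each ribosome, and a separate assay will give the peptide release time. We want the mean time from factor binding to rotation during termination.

Each ribosome releases one peptide, so its trace contains one termination followed by rebindings. Call their mean waits T and R, and the release time P. Defining D as the remainder gives:

T = P + R + D.

Measuring P and R leaves D undetermined, so simply adding them assumes it is zero. For RF1 at UAA with very short peptides, D is about 30 s at 20°C despite saturating RF3, and about a second at 30°C. Evidence for RF2 is thinner. Therefore measure T directly, from first RF2 binding to rotation, at 20°C.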